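Dear student,

Serum starvation is supposed to provide a quiet background against which receptor activation stands out. Unfortunately, it can also lower the cells' supply of their own growth factor, probably erasing the self-stimulation that someone hoped to detect. Repeating the experiment just repeats the false negative.

Similarly, filling young neurons with dye in brain slices should reveal their tiny synaptic spines. Yet counts can fall below those from brains fixed intact, possibly because spines retract during the work. Both methods appear to alter the living thing they were chosen to reveal.

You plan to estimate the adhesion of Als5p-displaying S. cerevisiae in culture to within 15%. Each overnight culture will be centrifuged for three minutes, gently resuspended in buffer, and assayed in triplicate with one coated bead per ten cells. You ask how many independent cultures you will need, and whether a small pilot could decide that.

Every replicate will pass through the same disturbance, and averaging cannot remove a response that they all share. Your centrifugation occupies the place of the starvation or the slicing. Those lower the reading, whereas force makes Als5p bind better, probably through clustering. You could obtain a beautifully narrow confidence interval that lies entirely above the true value.

One spin with gentle resuspension can put initial binding about 70% too high, far outside your tolerance. Run the pilot on cells grown in medium buffered at pH 5.5 and pipetted slowly, straight from the flask, into a ten-minute assay. Start with, say, four cultures, average each one's triplicates, and calculate your sample size from the variation between cultures. If you still want a buffer exchange, try it using the culture's own medium, and adopt it only if it agrees with never-centrifuged cells within your required precision.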